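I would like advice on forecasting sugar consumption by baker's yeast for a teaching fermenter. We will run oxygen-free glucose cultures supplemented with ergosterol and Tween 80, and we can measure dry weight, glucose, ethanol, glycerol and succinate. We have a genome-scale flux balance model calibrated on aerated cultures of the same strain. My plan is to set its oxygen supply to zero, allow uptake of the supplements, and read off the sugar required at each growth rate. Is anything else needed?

Your calibration includes ATP maintenance, a leftover term that soaks up whatever ATP the model produces beyond its listed costs. It need not survive a switch to fermentation. For E. coli NCM3722 derivatives on glucose, it comes to around 70 mmol/gDW/h during rapid aerobic growth, against a nearly constant 20 without oxygen. Findings vary between laboratories even for E. coli, and those numbers should not be assumed for yeast, but the same test is the place to start.

Run one fast anaerobic culture. Constrain the model to its growth rate and succinate output, with no oxygen, and ask for the lowest feasible glucose uptake. Compare that with the uptake you measure.

Agreement within experimental error lets you retain the calibration for that condition. Disagreement calls for anaerobic cultures at several growth rates. Adjust the growth-associated and non-growth-associated maintenance independently until the calculated minimum uptakes reproduce the observed ones. A single correction factor cannot do this if the line has changed shape. Base the fermenter forecast on whichever values reproduce your yeast's anaerobic consumption.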